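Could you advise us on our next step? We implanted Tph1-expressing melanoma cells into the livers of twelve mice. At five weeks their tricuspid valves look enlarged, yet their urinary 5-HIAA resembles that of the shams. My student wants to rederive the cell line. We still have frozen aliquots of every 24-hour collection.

Mouse urine can carry several times the usual serotonin while its 5-HIAA barely moves, so your cells may be fine. Test those aliquots before rebuilding anything.

Centrifuge them cold, acidify to pH 2–3, and determine unconjugated serotonin by LC-MS/MS against deuterated serotonin. Obtain each aliquot's creatinine and calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. Values above those of your shams would support serotonin excess. Because this pattern has not held in every laboratory, verify that the high values belong to the mice with larger tricuspid and pulmonary valves.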